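Anyone imaging the mouse dentate gyrus might assume that a calcium indicator merely reports firing. Yet strong expression of a slow, sensitive indicator makes these neurons more excitable, possibly by buffering calcium, and can bring on seizures weeks later. A tool that lives inside a cell can change the very property you wanted to record.

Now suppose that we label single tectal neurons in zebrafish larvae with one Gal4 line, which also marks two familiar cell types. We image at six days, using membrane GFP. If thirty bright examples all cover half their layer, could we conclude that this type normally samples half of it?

Every one of those neurons grew up containing the labelling machinery, and anything it does to growth will recur in each animal. Gal4 stands where the indicator stood, and arbor width replaces firing. The analogy gives no direction, but in flies a split-GAL4 line can apparently shorten the arbors it labels, possibly through toxicity. In fish this is only a suspicion, though it would have us underestimating the cell's inputs.

So thirty bright examples from one line don't establish normal extent. Divide arbor width by layer width for the two familiar types, here and in other lines. Shortening confined to this line implicates it. Then find your target with an independent driver and the same reporter, recognising it by its soma and axon. Model half coverage as normal only if it appears there too.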